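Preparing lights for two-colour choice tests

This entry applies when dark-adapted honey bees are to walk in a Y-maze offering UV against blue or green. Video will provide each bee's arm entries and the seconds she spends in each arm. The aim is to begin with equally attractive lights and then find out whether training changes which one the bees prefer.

1. Choose the readout and trial length first. UV matched on total time loses the first choice and overtakes later, so the measures disagree.

2. Test several intensity ratios using that readout and window, because a match may not transfer to another.

3. Confirm the setting in fresh bees. Inspect first entries and second-by-second occupancy separately, since totals hide the reversal.

4. Give controls the same light exposure as trained bees, because familiarity alone reduces time in a colour.

5. Measure learning against those controls instead of 50:50, so that existing bias isn't credited to training.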